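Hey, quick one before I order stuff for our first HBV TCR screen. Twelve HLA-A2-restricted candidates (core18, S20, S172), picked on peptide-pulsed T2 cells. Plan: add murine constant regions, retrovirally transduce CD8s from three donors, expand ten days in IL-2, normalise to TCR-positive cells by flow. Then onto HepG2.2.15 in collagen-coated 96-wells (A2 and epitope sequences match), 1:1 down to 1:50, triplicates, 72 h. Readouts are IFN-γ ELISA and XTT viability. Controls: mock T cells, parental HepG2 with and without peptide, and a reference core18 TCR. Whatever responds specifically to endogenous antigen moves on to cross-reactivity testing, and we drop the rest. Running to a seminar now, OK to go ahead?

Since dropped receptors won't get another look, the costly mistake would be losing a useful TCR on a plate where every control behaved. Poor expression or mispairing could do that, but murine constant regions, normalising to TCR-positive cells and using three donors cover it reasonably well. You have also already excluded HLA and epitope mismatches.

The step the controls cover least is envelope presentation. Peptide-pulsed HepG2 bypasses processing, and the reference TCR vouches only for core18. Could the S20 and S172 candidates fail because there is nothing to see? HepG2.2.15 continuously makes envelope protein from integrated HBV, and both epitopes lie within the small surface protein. Yet that establishes only that the source protein is there. Each peptide must be cut out, transported and loaded, and two from the same protein can reach the surface in very different amounts. With modest envelope expression or unfavourable processing, one could fall below what a useful receptor needs. Nothing here shows that this one hepatoma line sets the same threshold as an infected hepatocyte.

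Imagine, then, that the core18 candidates respond but all those against one envelope epitope fail. They still recognise pulsed HepG2, and the reference looks fine. We would see exactly that pattern whether the receptors were inadequate or the line barely presented their epitope. More donors and replicates would only repeat it, so dropping them risks losing an entire specificity for the wrong reason.

Separating those explanations takes more antigen and a different cell background. Before ordering, add HLA-A2-expressing HeLa and a strong expression construct for full-length, epitope-matched S. Screen transfected and untransfected cells beside HepG2.2.15, from 1:1 to 1:50, and move forward anything that responds specifically in either background. A negative should eliminate a candidate only once that target has activated another TCR against the same epitope without pulsing.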